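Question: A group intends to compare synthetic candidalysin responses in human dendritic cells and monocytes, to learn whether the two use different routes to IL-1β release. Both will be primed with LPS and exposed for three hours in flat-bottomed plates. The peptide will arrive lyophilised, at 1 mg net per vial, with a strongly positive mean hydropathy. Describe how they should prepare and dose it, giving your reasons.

Model answer: High hydropathy warns that the amount weighed out may not be the amount in solution. A substance that resists water can reach cells partly as sediment, which supplies few free molecules but may provoke any cell that takes it up.

Both cell types here are phagocytic, and they need not ingest sediment equally. With the customary water stock, the group could find the peptide misleadingly weak, and report a difference in signalling that really reflects particle handling.

On macrophage-like cells, candidalysin prepared in water can act largely as a microparticle suspension. It may be about tenfold less cytotoxic, and its NLRP3-dependent IL-1β release may be a particle artefact. The literature is mixed, so this needs testing in both new cell types.

The group should dissolve a vial in 302 µL of neat DMSO, giving 1 mM, and deliver every dose in 1% DMSO, with matched controls and a tolerance check. They should pilot 0.1–10 µM, sampling closely around 1 µM and below, and use IL-1β and LDH to choose a dose on each rising curve. Working dilutions should show no microparticles at 200×. Finally, they should test 2 µM MCC950 on this preparation and a water comparator, with nigericin controls, and distrust any NLRP3 dependence found only alongside particles.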